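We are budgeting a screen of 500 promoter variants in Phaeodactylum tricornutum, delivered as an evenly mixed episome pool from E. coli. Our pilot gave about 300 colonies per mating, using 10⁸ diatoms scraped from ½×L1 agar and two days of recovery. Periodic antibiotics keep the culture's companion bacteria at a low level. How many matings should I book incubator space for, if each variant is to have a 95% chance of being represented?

Provisionally book eight, and change your growth plates first. Scaling directly from the pilot would build an avoidably low yield into the whole screen.

Raise the recipients on ½×L1 agar plus 5% LB for four days at 18°C in the light. Expect around double the exconjugants from the same 10⁸ cells. Each plate also supplies around twice as many diatoms, which saves further space. A light bacterial load is compatible with this, provided microscopy shows no overgrowth at harvest.

The number of independent colonies you need is N = ln(0.05)/ln(1 − 1/500), or about 1,500. Because two days of recovery may add siblings, I would use one day and accept about a third of the count. That predicts 300 × 2 ÷ 3 = 200 colonies per mating, hence eight matings. With your present plates, you would need fifteen matings and nearly four times the growth area.

The twofold gain has little evidence behind it across strains. Before committing the library, mate equal cell numbers from both media with one day of recovery, then divide 1,500 by your measured yield.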